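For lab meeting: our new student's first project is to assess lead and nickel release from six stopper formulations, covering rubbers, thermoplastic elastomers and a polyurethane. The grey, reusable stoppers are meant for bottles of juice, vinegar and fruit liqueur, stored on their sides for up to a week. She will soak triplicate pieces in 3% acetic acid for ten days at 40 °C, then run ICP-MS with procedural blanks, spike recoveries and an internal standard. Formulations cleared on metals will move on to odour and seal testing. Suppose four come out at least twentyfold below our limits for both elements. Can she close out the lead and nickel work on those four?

The blanks, spike recoveries and internal standard make it unlikely that contamination or signal suppression has badly distorted the measurements. Ten days at 40 °C exceeds a week of ordinary storage, and immersing cut pieces is at least as severe as wetting one face. Reuse extends total contact, but release from an intact material usually declines with successive exposures. For juice and vinegar, a twentyfold margin comfortably absorbs these uncertainties.

The soaking liquid, however, also determines which forms of each metal can leave the polymer. Dilute acetic acid dissolves many metal salts and oxides well, which makes it a demanding test for accessible inorganic pigments and filler impurities. Being almost entirely water, it barely swells most elastomers and is a poor solvent for hydrophobic metal compounds. Fruit liqueur contains substantial ethanol as well as acid. Ethanol can swell polyurethane and some other elastomers, extract plasticisers and carry out additives that water leaves behind.

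That difference matters for these particular elements. Nickel dithiocarbamates are used as protective additives in some rubbers, and organic lead compounds have served as rubber accelerators and polyurethane catalysts. Whether any of the four formulations contains them is unknown, and their grey colour does not settle it. If they are present, a low result could reflect their insolubility in the test liquid. Spike recoveries cannot detect metal that never left the stopper, and the twentyfold margin is no secure bound, because swelling and improved solubility together can change migration by more than an order of magnitude.

There remains a credible risk that the acid soak understates release into liqueur, so she should not close out the metals work yet. The four can be cleared for juice and vinegar, but should undergo the same soak in acidified ethanol at least as strong as the strongest intended liqueur. Those extracts should be evaporated and digested before ICP-MS, so that ethanol does not bias the signal. Formulations that also pass this test can be closed out.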